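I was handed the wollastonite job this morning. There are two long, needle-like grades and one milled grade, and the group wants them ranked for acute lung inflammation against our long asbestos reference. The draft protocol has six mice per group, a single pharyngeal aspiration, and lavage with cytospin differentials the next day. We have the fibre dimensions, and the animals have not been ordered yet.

What would a small count from a long grade tell me? It might mean little inflammation. It might also mean a thickened, congested lung whose granulocytes never came out in the saline. The cytospins cannot distinguish these, so I could put the worst grade last.

I therefore need histology mice on the order for each group, including vehicle and short and long controls, dosed and killed alongside the others. Their lungs will stay unwashed and be instilled with 10% formalin. I want 4 μm haematoxylin and eosin sections from all lobes, since lesions are patchy. A colleague can code the slides, and I will fix the scale for infiltrates, early granulomas and interstitial thickening beforehand.

If slides and counts give the same order, I will report it. If a grade has bad lesions and an unimpressive count, I will mark it unresolved and show both. Only low results on both earn the word "weak".

Trapping is an untested explanation, so I will log fluid recovery, remembering that normal recovery cannot exclude it. If the asbestos shows up only on slides, I won't trust the lavage order.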